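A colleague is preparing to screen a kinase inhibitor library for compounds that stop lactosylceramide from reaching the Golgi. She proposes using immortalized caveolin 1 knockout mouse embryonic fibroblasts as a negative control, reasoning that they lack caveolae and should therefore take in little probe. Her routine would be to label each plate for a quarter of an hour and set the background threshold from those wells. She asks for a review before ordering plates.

The knockouts cannot be assumed to give a blank. In at least some of these lines, brief uptake looks just like that of wild-type cells. The difference comes after hours, when knockouts hold the added lipid in late endosomes or lysosomes and wild-type cells concentrate it beside the nucleus. Her schedule could therefore yield bright control wells while hiding a real difference in handling.

Since other groups do not all get the same answer, she should spend one plate on her own pair of lines. Half the wells should receive 5 µM albumin-complexed BODIPY-lactosylceramide for 3 hours at 37 °C, followed by a wash and a 1-hour warm chase. The rest should cover binding on ice and her quarter-hour label. She should image live with 20 nM LysoTracker Deep Red and calculate, from coded images, how much of each cell's probe signal overlaps it.

If knockouts stand out only after long loading, she should screen on that schedule and keep them as a reference for altered handling. Either way, she should take background from probe-free wells and use solvent-treated wild-type cells as the negative control.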